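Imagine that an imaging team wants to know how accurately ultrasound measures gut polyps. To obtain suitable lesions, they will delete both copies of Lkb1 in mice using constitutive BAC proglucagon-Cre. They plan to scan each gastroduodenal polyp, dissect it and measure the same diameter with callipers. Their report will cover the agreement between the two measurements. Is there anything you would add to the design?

Some of you will want to map the labelled cells, and I can see why. In mouse small intestine, this driver marks GLP-1-negative stroma as well as L cells. In these polyps, most labelled cells lie in connective tissue, and stromal loss of Lkb1 is the likely cause of the growth. If the team wanted to claim that L cells start the polyps, the driver alone would not justify it. They would need reporter and GLP-1 staining at the relevant age, with the lamina propria scored in its own right.

But look at what they will report. They are comparing two measurements of the same lump. The knockout simply supplies the lumps, and the agreement between ultrasound and callipers does not depend on which cell type started them. Breeding in a reporter and mapping compartments would cost animals and time without changing the answer.

So they should match each scanned polyp to its dissected counterpart, keep the two measurers blind to each other's readings, and run the comparison as planned.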